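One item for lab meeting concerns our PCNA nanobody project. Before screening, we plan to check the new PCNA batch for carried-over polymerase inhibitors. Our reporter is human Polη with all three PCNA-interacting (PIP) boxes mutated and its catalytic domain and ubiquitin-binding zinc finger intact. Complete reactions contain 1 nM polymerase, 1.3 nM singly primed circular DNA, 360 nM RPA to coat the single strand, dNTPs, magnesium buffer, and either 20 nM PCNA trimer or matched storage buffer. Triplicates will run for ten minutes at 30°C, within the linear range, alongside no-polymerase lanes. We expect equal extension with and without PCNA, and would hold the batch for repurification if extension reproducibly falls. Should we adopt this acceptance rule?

This rule works only if clean PCNA would leave the reaction unchanged, so I need to ask whether the clamp itself could move the signal in either direction.

Stimulation worries me first, because it could conceal an inhibitor. Mutating the PIP boxes might not eliminate every contact, and the intact zinc finger could recruit Polη to ubiquitinated PCNA. But nothing here suggests that the batch is ubiquitinated, and the reaction contains no machinery to modify it. More fundamentally, PCNA is a closed ring, the template is a circle, and there is no RFC to load it. It has no free template end to slide over, and spontaneous opening should load very little. Any residual affinity for a DNA-bound clamp therefore has almost nothing to act on.

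Could clean PCNA lower extension and make me reject a good batch? A loaded clamp that the mutant cannot use might conceivably obstruct the primer end, but that again requires loading. Free PCNA could sequester polymerase, since it is in twentyfold excess. However, PIP interactions are generally much weaker than 20 nM even when intact, and these have been mutated. Appreciable sequestration seems very unlikely.

Then there is the RPA. If the circle is M13-sized, which is my assumption, 1.3 nM provides about 9 micromolar nucleotides. At roughly 30 nucleotides per RPA, that needs about 300 nM, so 360 nM is a sensible coating amount. Any effect of RPA on synthesis is shared by both arms. Matched storage buffer likewise accounts for salt and glycerol.

Would a real inhibitor show up? With only 1 nM polymerase and a linear readout, lost activity should mean less product, while the no-polymerase lanes should expose contaminating synthesis. A nuclease could also reduce the signal, but that would equally deserve repurification.

I am fairly sure that equal extension is the right expectation for a clean batch. At lab meeting I will recommend adopting the rule as proposed.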